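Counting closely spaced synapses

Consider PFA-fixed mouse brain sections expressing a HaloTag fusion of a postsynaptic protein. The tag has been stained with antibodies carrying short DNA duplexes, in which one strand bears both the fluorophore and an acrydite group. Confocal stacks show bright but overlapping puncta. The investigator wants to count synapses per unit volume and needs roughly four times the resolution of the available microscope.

Expansion microscopy suits this problem, and the first decision is whether the label will tolerate softening. A dye attached to a HaloTag ligand normally stays in the gel only through its protein, so protease or hot SDS can release it. For such samples, twofold expansion of unsoftened, lightly anchored tissue in a low-acrylate gel is an option, although results in water differ among laboratories and need a trial section.

Here, however, the fluorescent strand carries acrydite, which joins the polymer directly. Its retention does not depend on the protein surviving. Conventional digestion is therefore appropriate, and it allows the tissue to stretch evenly to fourfold.

1. Image recognizable landmarks in the stained section.
2. Prepare 8.6% sodium acrylate, 2.5% acrylamide and 0.15% bis-acrylamide, all by weight per volume, in PBS with 2 M NaCl.
3. Chill the solution and add 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and, last, 0.2% APS. Soak the section for 30 minutes at 4°C.
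4. Polymerize in a humidified chamber for 2 hours at 37°C.
5. Trim the gel and digest overnight at room temperature with 8 units/ml proteinase K in 50 mM Tris at pH 8, 1 mM EDTA, 0.5% Triton X-100 and 0.8 M guanidine hydrochloride.
6. Wash in excess pure water, changing it until the gel stops growing. Expect about fourfold enlargement.
7. Mount on poly-L-lysine-coated glass and collect confocal stacks with a water objective.
8. Find the original landmarks, calculate the linear expansion factor, and inspect for tears or distortion before processing further sections.
9. Segment and count the puncta. Divide the imaged volume by the cube of the expansion factor to recover the tissue volume, and report counts per unit of that volume.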